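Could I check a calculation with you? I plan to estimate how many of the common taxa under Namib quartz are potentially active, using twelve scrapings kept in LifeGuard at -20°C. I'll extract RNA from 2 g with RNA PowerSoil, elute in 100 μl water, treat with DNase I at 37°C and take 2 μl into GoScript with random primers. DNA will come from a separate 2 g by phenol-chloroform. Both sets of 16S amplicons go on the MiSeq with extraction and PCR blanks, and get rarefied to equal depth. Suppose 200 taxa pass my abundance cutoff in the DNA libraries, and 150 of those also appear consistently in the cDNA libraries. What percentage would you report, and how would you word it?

Let's put the DNA list beside the cDNA list and ask what, besides activity, could move a taxon onto or off the second.

First, genomic DNA that survives DNase would amplify just like cDNA, and neither blank would reveal it, because neither contains sample DNA. To change our count much, it would have to produce consistent reads for many taxa that have essentially no RNA. Here we have an RNA-selective extraction followed by digestion, and intact cells generally carry hundreds to thousands of ribosomes against a few 16S gene copies. Residual DNA should therefore be a very small share of the template unless digestion fails badly. We can confirm that by running the same RNA without reverse transcriptase.

Second, the libraries come from separate portions extracted by different chemistries. Patchiness and lysis bias won't cancel between them, and rarefying only equalises depth. That would matter if we ranked activity by RNA-to-DNA ratios, where a severalfold bias could reverse the order. But we are only asking whether an already common taxon is detected, and at reasonable depth it will usually remain detectable despite such a bias. We might lose a few borderline taxa, each worth half a percentage point.

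Third, dormant desert cells can retain ribosomes. That would undermine a claim of growth or metabolism at the moment of sampling, but your phrase "potentially active" already allows for it.

So we report 150/200, or 75%. I would write: "Of the 200 taxa exceeding the abundance cutoff in the DNA libraries, 150 (75%) were also consistently detected in 16S rRNA-derived cDNA libraries and were considered potentially active." We should state the cutoff and how many of the twelve scrapings count as consistent, and make clear that this is a percentage of common taxa, which need not match the percentage of cells.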